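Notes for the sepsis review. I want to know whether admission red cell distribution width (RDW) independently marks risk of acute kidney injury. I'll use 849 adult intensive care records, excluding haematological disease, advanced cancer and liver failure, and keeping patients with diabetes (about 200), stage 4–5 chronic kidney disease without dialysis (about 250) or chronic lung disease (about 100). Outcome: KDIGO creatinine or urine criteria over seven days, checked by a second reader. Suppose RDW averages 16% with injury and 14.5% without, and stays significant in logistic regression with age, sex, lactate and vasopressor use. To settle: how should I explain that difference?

A red cell sampled at admission has typically circulated for weeks. Only about 1% of cells are replaced daily, so hours of sepsis usually change the size distribution little. RDW mostly records the conditions in which those cells formed and aged, including iron restriction, inflammation, uraemia and erythropoietin treatment.

That history matters because about 29% of these patients have stage 4–5 kidney disease, which both widens RDW and predisposes to acute injury. They also meet KDIGO criteria more easily, since a 0.3 mg/dL rise is only 10% of a baseline creatinine of 3 mg/dL. Age, sex, lactate and vasopressor use do not capture this, and a second reader cannot correct it.

As a rough illustration, if chronic kidney disease affects 45% of injured and 15% of uninjured patients and adds one to two RDW points, it contributes 0.3–0.6 of the 1.5-point gap. Explaining everything would require an implausible five-point effect at that imbalance. Some association may well survive, but milder renal impairment, diabetes and anaemia could account for more of it.

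The difference is best explained as an association probably inflated by pre-existing kidney disease and chronic ill health, with independence not yet shown. The model should be refitted with pre-illness eGFR, diabetes, lung disease, haemoglobin and recent transfusion, then repeated without the 250 patients with advanced kidney disease. Only persistence there would support RDW as an independent marker, and even that would not show that variable red cells injure the kidney.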